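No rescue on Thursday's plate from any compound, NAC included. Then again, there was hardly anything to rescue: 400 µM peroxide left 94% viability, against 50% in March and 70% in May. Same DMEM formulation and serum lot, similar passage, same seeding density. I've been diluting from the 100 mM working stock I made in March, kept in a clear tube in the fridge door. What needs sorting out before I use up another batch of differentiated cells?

Your peroxide working stock has almost certainly decayed, given the steady loss of killing over months in a clear tube. Thursday's plate says nothing about your compounds.

- Discard it and dilute fresh from 30% (about 9.8 M) in water each day, adding to medium just before dosing. Keep the concentrate cold and dark.
- Check the concentrate too. A 1:1,000 dilution should read about 0.43 at 240 nm in a 1 cm quartz cuvette. Replace it if it's low or you can't check.
- Run 100 to 800 µM on a few spare differentiated wells, with and without NAC, since fresh 400 µM may hit harder than in March.

Commit the full batch once you see about 50% viability and clear NAC rescue.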